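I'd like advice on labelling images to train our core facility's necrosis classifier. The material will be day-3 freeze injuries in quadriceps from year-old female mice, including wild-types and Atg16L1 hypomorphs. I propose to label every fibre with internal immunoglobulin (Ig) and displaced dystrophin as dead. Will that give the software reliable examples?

Inspect whole sections before assigning labels. Three days after cardiotoxin, the tibialis anterior of young male hypomorphs shows both features in many normal-looking fibres outside the lesion, unlike wild-type. Descriptive imaging suggests they survive, since both features have resolved there by day 6. Whether your injury, muscle, age and sex behave similarly is unknown.

If such fibres are absent, label as proposed. If present, give them their own class and compare that region at day 6 with uninjured mutants. Relabel them as dead only if regenerating fibres have replaced the region.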